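A treatment compared only with its absence collects the credit for everything involved in delivering it. Plant breeders meet this when doubling chromosomes with drugs. Stem pieces shaken in liquid with solvent can yield doubled shoots without any drug, possibly through stress. The drug has therefore earned only the excess over pieces that were shaken and screened in the same way. A useful control keeps the whole burden and drops just the ingredient in question.

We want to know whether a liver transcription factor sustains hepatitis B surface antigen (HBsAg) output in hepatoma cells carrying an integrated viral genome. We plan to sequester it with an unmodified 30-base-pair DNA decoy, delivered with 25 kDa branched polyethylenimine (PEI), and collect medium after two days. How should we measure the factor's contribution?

The hypothesis concerns a binding motif, but the cells receive an entire particle. The motif corresponds to the breeder's drug, and exposure to PEI packed with short DNA corresponds to the shaking. Any suppression from that exposure would exaggerate the factor's role.

The remedies differ, however. The breeder can simply leave out the drug, whereas leaving out the DNA abolishes the complex. Short unrelated duplexes with branched PEI can lower secreted HBsAg while viral e antigen stays normal, and single strands of this length roughly halve HBsAg without toxicity. Neither component does this separately, and nor does PEI with plasmid.

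Make a 30-base-pair duplex lacking the motif, and match its backbone, dose and PEI-to-DNA mass ratio to the decoy's. Titrate the two together, and estimate the motif-dependent reduction as one minus the ratio of decoy signal to control signal. Then repeat with another carrier, confirming uptake with fluorescent DNA, and check that the decoy lowers viral RNA relative to its control.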